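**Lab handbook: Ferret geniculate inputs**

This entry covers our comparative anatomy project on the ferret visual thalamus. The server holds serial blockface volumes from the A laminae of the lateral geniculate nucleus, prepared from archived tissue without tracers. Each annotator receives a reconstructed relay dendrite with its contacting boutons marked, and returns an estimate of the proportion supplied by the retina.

These volumes come from repeatedly imaging and shaving a metal-stained block, so origin must be inferred from structure. Large, pale profiles may include interneuron dendritic terminals (F2 boutons), leaving unscreened counts putative and possibly too high.

1. Grade mitochondria in boutons of all sizes, because retinal terminals can be small.
2. Survey each pale or ambiguous bouton completely, and mark it F2 if it has both incoming and outgoing synapses. Take most care here, because neither volume nor shade excludes an interneuron.
3. Follow the other candidates to their source, because incoming synapses can be missed. Presynaptic dendrites indicate interneurons, while axons with uniformly pale mitochondria support a retinal source.
4. Report accepted/total to (accepted + unresolved)/total, so that uncertain traces stay visible. The total includes boutons lacking mitochondria, since they are inputs too.
5. Grade confirmed interneuron terminals blind, and log how often they look retinal. This precaution rests on limited mouse evidence, with mixed results between labs, so we must test whether it applies to ferret.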